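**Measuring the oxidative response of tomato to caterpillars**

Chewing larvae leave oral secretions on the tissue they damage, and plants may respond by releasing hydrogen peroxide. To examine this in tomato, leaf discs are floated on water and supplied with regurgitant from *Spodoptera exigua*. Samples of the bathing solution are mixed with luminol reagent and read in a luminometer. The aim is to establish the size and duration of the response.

Regurgitant can stimulate peroxide production while suppressing the light used to detect it. Crude *Mythimna loreyi* secretions interfere even at 1:500 and can mask the whole response of rice leaf strips. Dilution reduces stimulus and inhibitor together, while heating or filtration is unlikely to remove small interfering molecules. Dialysis lets them escape and keeps large elicitors.

The inhibitor is unidentified, and the evidence is limited to that insect on rice in a tube luminometer. Step 5 is therefore necessary for tomato work, and for any new diet or plate format.

1. Feed late-instar larvae on tomato for at least three days, collect regurgitant, and set some aside untreated.
2. Centrifuge the rest for 10 minutes at 14,000 × g and 4°C. Measure the supernatant volume.
3. **Dialyze it, unheated, with a 3.5 kDa cut-off.** A reasonable schedule is overnight in a large excess of cold water, changed several times.
4. **Save the liquid inside the tubing.** Measure its volume and store aliquots at −80°C.
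5. Prepare tissue-free tubes of water, crude regurgitant and dialyzed regurgitant at working strength, each with and without 2 µM H2O2. Read after five minutes. Recovery equals (spiked sample − unspiked sample) / (spiked water − unspiked water). If it stays far below one after dialysis, dialyze again and make the standards in that preparation.
6. Treat rested discs at 1:100, adding (assay volume / 100) × (recovered volume / starting volume). Include water-treated discs to confirm that the preparation elicits a response.
7. Read before addition and roughly one, three and five hours afterward. Convert light to concentration with an H2O2 standard curve and deduct the initial value.

Report the outcome as a response to the high-molecular-weight fraction. Fatty acid conjugates and short peptides can pass through the membrane, so an inactive preparation does not prove that tomato ignores whole regurgitant.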